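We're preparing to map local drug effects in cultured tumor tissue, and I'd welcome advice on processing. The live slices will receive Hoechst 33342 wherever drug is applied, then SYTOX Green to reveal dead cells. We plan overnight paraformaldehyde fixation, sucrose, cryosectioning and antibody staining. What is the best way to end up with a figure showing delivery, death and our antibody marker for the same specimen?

Most people would wash well, stain the sections and collect all the colors at once. That yields Hoechst and SYTOX Green in every nucleus, because both spread when the sections are hydrated, even after overnight fixation.

Make the figure from three acquisitions. For death, image SYTOX Green on the rinsed slice before fixing it. For delivery, image Hoechst in freshly cut, dry sections, including their silhouettes, and mark the band centers. For your marker, immunostain and image again, then fit that picture to the dry one by silhouette alone. The overlay is workable, but its precision remains uncertain.

Why the dyes spread is not settled. The likeliest account is that residual free dye enters cells that are by then all dead and permeable. Alternatively, dye may leave labeled nuclei and bind elsewhere, in which case longer washes might achieve nothing. Comparing a section before and after wetting reveals the change without distinguishing these causes.

Neither explanation alters the plan, since an image already saved is safe from both. Record the dyes before you rehydrate.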